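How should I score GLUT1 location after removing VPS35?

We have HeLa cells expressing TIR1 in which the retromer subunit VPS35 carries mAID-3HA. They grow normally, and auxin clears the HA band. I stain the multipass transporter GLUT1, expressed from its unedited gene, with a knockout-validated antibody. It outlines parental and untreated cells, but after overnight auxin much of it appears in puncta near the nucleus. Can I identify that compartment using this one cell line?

Most people would first co-stain with compartment markers and compare treated with untreated cells, and that is the right approach here.

One line can mislead when the degron is attached to the very membrane protein being located and nothing else establishes its home. The cassette may then keep much of it in the Golgi or endoplasmic reticulum, even in thriving cells, and you would want a separate small-epitope knock-in. Your cassette is on VPS35. The GLUT1 you are looking at is native protein, with no tag to divert it, and it reaches the surface before treatment.

1. Plate parental and degron cells at equal density, and give each either auxin or vehicle. Keep glucose and feeding times constant, because GLUT1 responds to nutrient supply.
2. Confirm VPS35 loss in each experiment, and fix cells at several times up to your overnight endpoint.
3. Co-stain GLUT1 with EEA1 for early endosomes, LAMP1 for late endosomes and lysosomes, and GM130 for the Golgi. Include a surface marker, using separate coverslips as needed.
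4. Acquire unsaturated confocal stacks with fixed settings. Use single-stain controls to check for bleed-through.
5. Draw masks from the marker channels. After background subtraction, divide the GLUT1 intensity within each mask by that of the whole cell. Record total intensity too, since delivery to lysosomes can lead to degradation.
6. Average the cells within each independent experiment, and compare those averages across conditions.
7. Restore VPS35 with a degron-free copy to test whether surface staining is preserved, and confirm the effect with an independent knockdown.

If the LAMP1 fraction rises as the surface fraction falls, and only in auxin-treated degron cells, take the ordinary reading: without retromer, GLUT1 recycles poorly and is diverted toward lysosomes. You do not need another knock-in to say so.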